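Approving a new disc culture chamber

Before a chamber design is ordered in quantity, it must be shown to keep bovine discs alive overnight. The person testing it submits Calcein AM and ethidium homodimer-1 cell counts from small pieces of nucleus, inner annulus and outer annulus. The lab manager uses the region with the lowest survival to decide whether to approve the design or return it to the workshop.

1. Before staining, digest pieces in Collagenase P (1 mg/mL, 1 hour, 37°C). Otherwise calcein can miss live outer annulus cells while ethidium stains dead ones, making roughly 90% survival look like 3% and condemning a good chamber.
2. Process every region of a fresh disc identically, alongside killed tissue. Dead controls alone cannot reveal missed living cells.
3. Calculate 100 × green/(green + red). Judge the chamber only when each fresh region exceeds about 85% and killed tissue approaches zero, because failed controls make the counts unreliable.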